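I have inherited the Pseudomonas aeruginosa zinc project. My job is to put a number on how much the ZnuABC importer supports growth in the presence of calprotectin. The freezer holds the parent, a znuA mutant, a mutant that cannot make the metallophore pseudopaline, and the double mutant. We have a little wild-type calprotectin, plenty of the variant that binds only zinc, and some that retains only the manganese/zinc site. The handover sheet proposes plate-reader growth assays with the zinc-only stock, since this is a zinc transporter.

The wild-type stock has to go to the main series. This organism has a metallophore as another route to zinc, and the zinc-only variant leaves manganese and ferrous iron available. If those metals hinder that route, the cells will lean harder on ZnuABC, and I could measure a defect that native calprotectin never produces. The variant tells me whether ZnuABC matters when other metals remain available, which is a separate question.

1. I will fix the background metals, starting from 38% tryptic soy broth in buffer with about 2 mM calcium and 1 µM each of added manganese and zinc. I need to check that this suits Pseudomonas. Adding excess manganese could recreate the variant's problem, so I will avoid it.

2. I will choose wild-type doses spanning no inhibition to strong inhibition of the parent, with blanks and protein-free wells.

3. After subtracting blanks, I will calculate R = (optical density with protein)/(optical density without) for each strain. The defect is 1 − R(mutant)/R(parent), reported separately for each protein and dose.

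4. If stocks allow, I will compare the two single-site variants at equal concentration, which matches their nominal zinc capacity. A defect unique to the zinc-only variant would point toward the freed metals.

5. If the znuA mutant matches its parent, I will test the pseudopaline and double mutants. A double mutant growing worse than either single would reveal overlapping functions.

6. To test interference, I will titrate manganese and iron separately at fixed zinc and protein and see whether the defect widens. These metals may also harm zinc-starved cells in other ways, so I will include the double mutant.

The evidence for this effect is narrow and comes from Staphylococcus aureus. The mechanism is inferred and the responsible metal is unknown, so my own plates must show whether it applies here.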